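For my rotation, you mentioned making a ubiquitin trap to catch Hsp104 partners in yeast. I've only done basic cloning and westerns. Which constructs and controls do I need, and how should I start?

Start with two constructs, tagged Hsp104 fused to ubiquitin and a matching version that can't conjugate, and compare them by western. In this trap, called a UBAIT, the cell's enzymes activate the fused ubiquitin and attach it covalently to nearby proteins, so partners survive harsh washes.

1. Build the active trap in a low-copy plasmid such as pRS416, using Gibson assembly. Use the HSP104 promoter, an N-terminal His-FLAG tag, Hsp104, a flexible linker of 10 to 20 residues, and ubiquitin with lysine 48 changed to arginine (K48R). With wild-type ubiquitin, some baits lose nearly all their hits, probably because chains built on that lysine send the conjugates to the proteasome. Hsp104 may tolerate it, but K48R is easy to include now. Put the stop codon directly after Gly76, since that end must be free.
2. Make the ΔGG control by removing ubiquitin's last two glycines. Also include empty vector and tagged Hsp104 alone, and sequence each plasmid. A GFP trap is a useful later control for bystanders. Use the same K48R ubiquitin in every fusion.
3. Transform an hsp104 deletion strain using lithium acetate, select without uracil, and keep three colonies of each.
4. Check function, because the fusion could disturb Hsp104, including cochaperone binding at its C terminus. Give log-phase cells 30 minutes at 37 °C and 10 to 20 minutes at 50 °C, then spot dilutions. Survival should resemble Hsp104 alone and clearly beat empty vector.
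5. Test trapping in about 5 OD units of cells, with and without 30 minutes at 42 °C. Make TCA extracts to preserve conjugates and blot for FLAG on a low-percentage gel. Expect the fusion near 115 kDa, with extra bands or a smear above it in the active version.
6. Once that works, grow four replicates each of active and ΔGG, starting around 250 mL. Purify on nickel resin in 8 M urea, check the eluates by blot, and agree on digestion with the mass spec core.

If the fusion fails the survival test, lengthen the linker or move the tag into it, with TurboID as a fallback. Request the strain and order primers today, and allow about three weeks to reach the first blot.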